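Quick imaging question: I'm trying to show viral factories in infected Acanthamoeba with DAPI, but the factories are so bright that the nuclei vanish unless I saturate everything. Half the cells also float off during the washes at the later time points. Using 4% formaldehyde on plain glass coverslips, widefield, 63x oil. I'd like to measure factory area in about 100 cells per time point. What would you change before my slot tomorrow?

Take two exposures per field: a short one with the factories unsaturated for measurement, and a longer one to show the nuclei. Factories contain so much DNA that this imbalance is normal, and less DAPI won't correct it. For figures, show both or use a stated gamma adjustment.

To keep the cells, coat coverslips with 0.01% poly-L-lysine for 30 minutes, rinse and dry, then let the amoebae attach before infection. Fix before any washing by gently adding an equal volume of 8% formaldehyde to the medium for 15 to 20 minutes. Stain with about 1 µg/ml DAPI for 10 minutes, wash twice down the side of the well, and mount in antifade.

Late infected cells round up and detach anyway, so losing them biases your areas. For those time points, pool floating and attached cells, fix in suspension and spin onto coated coverslips at about 500 g for five minutes. Spinning can alter shape, so prepare all compared time points alike. Try a spare coverslip today.

Tomorrow, set the short exposure on your brightest sample and keep it fixed. Choose fields in transmitted light, take z-stacks at about 0.5 µm steps, and measure each factory at its sharpest plane with one thresholding rule. Include uninfected cells so you can recognise nuclei by their dark central nucleolus.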